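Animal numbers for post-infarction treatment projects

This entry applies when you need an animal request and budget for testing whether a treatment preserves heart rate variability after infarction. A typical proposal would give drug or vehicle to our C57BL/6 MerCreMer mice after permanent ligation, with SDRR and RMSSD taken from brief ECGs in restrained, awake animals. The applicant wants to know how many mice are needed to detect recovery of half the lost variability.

1. Do not borrow the size of the deficit from another strain. Under restraint, homozygous C57BL/6 MerCreMer mice lose little variability after ligation, whereas their heterozygous hybrids with 129/Sv sit roughly 60–80% below unoperated controls. Without a deficit to reverse, a useful drug will look inactive.

2. Measure the untreated deficit here, since results differ from one lab to another. Compare infarcted and sham C57BL/6 mice using earlier recordings or ten-minute ECGs on day 7. Shams keep the effect of surgery out of your treatment target.

3. Keep C57BL/6 if variability is clearly reduced. If it is not, verify the infarcts and the adequacy of your numbers, because missed ligations and small groups also produce null results.

4. If the null stands, try a pilot of infarcted and sham C57BL/6 × 129 F1 hybrids first. Look for a deficit against shams, which a high baseline does not ensure. Telemetry and habituation are unproven ways to uncover one in C57BL/6 and would need the same test.

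5. Calculate survivors from the responding strain. For your primary index, set Δ = (sham mean − infarct mean)/2, representing half the loss. With s as the standard deviation among infarcted mice, n ≈ 16s²/Δ² per arm gives about 80% power at a two-sided 5% level. Halving the deficit quadruples n, which is why strain comes first.

6. Add expected deaths. About half of infarcted hybrids are lost, so request 2n to 2.5n for each ligated hybrid arm. For C57BL/6, use our own survival records.

7. Cost in shams and recordings on days 3, 7, 14 and 28. Omit day 1, when heart rate is slowed and the effects of surgery and buprenorphine overlap with those of infarction.

8. Submit the full request for the strain with a clear deficit and acceptable survival. If neither has yet qualified, request only the pilot animals.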